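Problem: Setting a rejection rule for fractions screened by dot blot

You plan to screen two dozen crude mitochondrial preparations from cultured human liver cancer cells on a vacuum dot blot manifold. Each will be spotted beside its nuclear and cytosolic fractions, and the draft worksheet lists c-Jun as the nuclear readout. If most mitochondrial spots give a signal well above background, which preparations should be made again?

Diagnosis: That signal cannot tell you. In some cultured human cells, including the liver cancer line HepG2, c-Jun and Jun-D reside in mitochondria as well as nuclei. Even a perfectly specific antibody detects that pool, whether the sample is spotted or run on a gel, so the draft worksheet risks failing good preparations.

Fix: Remove c-Jun from the worksheet, and do not substitute Jun-D. Spot equal protein from every fraction onto two membranes. Using antibodies suitable for dot blots, probe one for histone H3 and the other for VDAC1. H3 reveals chromatin carryover because nuclear DNA is packaged in histones and mitochondrial DNA is not. VDAC1 shows which fraction holds the mitochondria. Expect strong H3 confined to the nuclear spots and VDAC1 confined to the mitochondrial spots.

Action: Rework only preparations with clear H3 in the mitochondrial spot, trying a respin or gentler homogenization first and then retesting. Release all the VDAC1-positive, H3-negative preparations, however dark their c-Jun spots are.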